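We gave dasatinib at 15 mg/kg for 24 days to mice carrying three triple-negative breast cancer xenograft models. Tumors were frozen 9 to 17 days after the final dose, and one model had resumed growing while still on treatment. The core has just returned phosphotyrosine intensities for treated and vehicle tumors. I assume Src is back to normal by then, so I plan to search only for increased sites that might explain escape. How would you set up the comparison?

Look for decreases first. Weeks of dasatinib can leave Src family kinases, their substrates, DDR1 and ephrin receptors less phosphorylated one to three weeks later, despite rapid plasma clearance. Searching only for increases would miss this.

Correct loading with the immunoprecipitation supernatant's channel medians, compute log2(treated / mean vehicle) separately for each model, and see whether those sites fall as a group. Include the regrowing model, since suppression can persist there too and does not prove growth dependence. The duration is poorly characterized, so compare your earlier and later harvests.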